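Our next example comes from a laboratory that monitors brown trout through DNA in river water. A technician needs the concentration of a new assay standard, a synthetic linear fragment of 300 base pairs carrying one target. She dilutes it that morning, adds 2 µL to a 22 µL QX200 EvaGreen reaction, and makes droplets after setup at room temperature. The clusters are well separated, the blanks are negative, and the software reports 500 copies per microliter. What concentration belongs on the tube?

Ask yourselves whether one target corresponds to one readily amplified molecule. Sometimes it does not. Tandem copies travel together into a droplet, and supercoiled plasmids may amplify poorly. People add restriction enzymes to deal with those templates, and they can be caught out, because HindIII-HF or BamHI-HF may hardly cut in this mix on the bench. With such material, you would check digestion on a gel and probably incubate at 37 °C before making droplets.

Now look at what she pipetted. It is a short linear fragment with a single target. It has no supercoils to release and no neighboring copies to separate. An enzyme would have nothing useful to do, and her room-temperature setup is fine.

So we take the reading as it stands and correct for dilution. The software gives the concentration in the reaction, and her sample made up 2 of its 22 µL. Multiply 500 by eleven, and she can label the diluted standard 5,500 copies per microliter. For the original stock, she also multiplies by that morning's dilution factor.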